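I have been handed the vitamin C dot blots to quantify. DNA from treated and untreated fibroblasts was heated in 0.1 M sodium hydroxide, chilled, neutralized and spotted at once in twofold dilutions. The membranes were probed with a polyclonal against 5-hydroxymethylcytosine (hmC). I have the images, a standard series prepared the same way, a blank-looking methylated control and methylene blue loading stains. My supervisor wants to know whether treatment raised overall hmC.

Most people would start by reading spot intensities against the standards and correcting for loading. Is there any reason for me to do otherwise?

My worry with such antibodies concerns intact duplexes. There, an hmC facing methylcytosine or another hmC can be detected far better than one facing plain cytosine, and a blank methylated control would not expose the difference. That has only narrow support, from one polyclonal, but with native DNA I would compare matched hmC/mC and hmC/C probes before trusting a change in signal.

These samples, however, were heated in alkali and spotted promptly. The antibody saw separated strands, so no hmC had a partner across the CpG to affect its recognition. The ordinary reading holds, and I have no need for duplex probes.

I will subtract local background, keep the dilutions within the standards' linear range, and normalize to methylene blue. Then I will average dilutions within each culture and report the treated-to-untreated ratio, with its uncertainty across independent cultures, as the relative change in overall hmC.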